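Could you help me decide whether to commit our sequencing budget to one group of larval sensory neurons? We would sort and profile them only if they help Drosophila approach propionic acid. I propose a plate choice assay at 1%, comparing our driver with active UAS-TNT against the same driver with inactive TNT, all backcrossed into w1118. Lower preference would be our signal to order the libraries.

Comparing active with inactive TNT is customary, but it would miss any impairment that the active stock causes without a driver. That is one possible reason why controls under your conditions can show reduced attraction despite backcrossing. Background or batch variation could also explain it. You risk sequencing the wrong cells.

Add driverless versions of both TNT lines, and try your three controls beside w1118. Stay at 1% if they agree. Should any be weak, go up to the lowest dose that plainly attracts all three. Five percent is serviceable, though not necessarily ideal.

At that dose, assay the four genotypes together for five minutes, with about 20 plates each and 50 foraging larvae per plate, aged 90–100 hours after egg laying. Divide the odor count minus the solvent count by their sum, then run ANOVA with post-hoc comparisons. Check also that another driver with active TNT preserves attraction.

Your answer will apply to that dose alone. Order the libraries only if silenced larvae fall significantly below both driverless active TNT and your driver with inactive TNT.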